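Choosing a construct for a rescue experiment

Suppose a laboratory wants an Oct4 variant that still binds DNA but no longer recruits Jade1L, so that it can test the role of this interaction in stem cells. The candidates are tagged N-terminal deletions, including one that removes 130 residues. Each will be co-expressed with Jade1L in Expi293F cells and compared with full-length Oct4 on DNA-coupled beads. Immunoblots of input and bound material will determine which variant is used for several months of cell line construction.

A suitable variant must remain intact long enough to show that it binds poorly. Oct4 lacking its first 130 residues appears to be selectively degraded in Expi293F lysate during bead incubation, in spite of cold and a standard inhibitor cocktail. It could therefore be chosen for a binding defect it does not have, and an input taken beforehand would give no warning. MG-132 appears to prevent the loss. Other deletions may or may not share the problem, but protecting the whole panel costs little.

1. Prepare a lysate for each construct and a control expressing Jade1L alone.
2. Before adding beads, supplement every lysate with both the usual cocktail and 20 µg/mL MG-132, a 1:500 dilution of a 10 mg/mL stock in DMSO. Match this in the dilution and binding buffers. Do not substitute a more selective proteasome inhibitor, because the proteasome is only a possible cause and MG-132 also inhibits calpains and cathepsins.
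3. Save the inputs. Use beads carrying the MORE element, which supports recovery of Jade1 with Oct4 where the simple octamer does not.
4. Bind for four hours at 4 °C in 100 mM KCl, and wash three times at that salt concentration.
5. To measure survival, run parallel portions of each lysate with MG-132 or DMSO. Blot whole reactions, beads included, for the tag and Jade1L at the start and end. If loss persists with MG-132, try shorter binding or other inhibitors first.
6. Blot inputs and eluates, and calculate (bound Jade1L ÷ input Jade1L) for each sample, minus the same ratio for the control. This allows for weak binding by Jade1L alone and for unequal inputs, since full-length Oct4 lowers Jade1L and the 130-residue deletion does not. It cannot correct for vanished bait.
7. Compare below saturation, and take forward a variant that is recovered about as well as full-length Oct4 but has a clearly lower corrected ratio.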